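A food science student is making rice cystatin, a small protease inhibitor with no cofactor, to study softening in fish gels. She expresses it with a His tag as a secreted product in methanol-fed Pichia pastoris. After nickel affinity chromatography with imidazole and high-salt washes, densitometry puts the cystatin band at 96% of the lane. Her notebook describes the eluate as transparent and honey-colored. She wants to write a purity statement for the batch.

**Question 1. What does the densitometry leave out?**

It counts only stained proteins. Cystatin has no visible chromophore, so the honey color points to something else, most likely the yellow pigment that accompanies Pichia secretion. This binds the protein itself, probably through a mixture of hydrophobic contacts, charge and hydrogen bonds. Repeating her salt and imidazole washes would leave it in place.

**Question 2. How should she change the purification?**

She should expose the immobilized cystatin to lauryldimethylamine N-oxide (LDAO). The identity of the detergent is decisive: Empigen removes only some color, and Triton X-100 removes none.

She first dialyzes the culture medium against PBS, which improves binding, and loads Ni-NTA. Every later solution contains 20 mM Tris and 150 mM NaCl at pH 8.0. The resin receives 20 column volumes with 20 mM imidazole, then **20 column volumes with 1% LDAO to free the pigment and 30 with no additive to carry away the detergent**. Adding 300 mM imidazole then releases the cystatin.

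**Question 3. What must she check before trusting the result?**

The procedure is supported only for certain nanobodies, so she should process small samples with and without LDAO before committing the batch. Full spectra, taken at identical protein concentrations with elution buffer as the reference, will show whether the broad pigment peak around 400 nm has vanished. She can report success if the liquid has no color and no measurable absorbance across 350–500 nm. A naturally colored protein would confound this test.

SDS-PAGE of the LDAO wash will expose any lost cystatin, and a papain inhibition assay on both eluates will expose damage. If detergent could affect her assays, she must also quantify carryover. Should inhibition weaken, she can explore 0.1–0.5% LDAO, repeating the spectra because removal is uncertain at those levels. Failing that, she can try hydrophobic interaction chromatography, or cation exchange if cystatin withstands a pH below its isoelectric point.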